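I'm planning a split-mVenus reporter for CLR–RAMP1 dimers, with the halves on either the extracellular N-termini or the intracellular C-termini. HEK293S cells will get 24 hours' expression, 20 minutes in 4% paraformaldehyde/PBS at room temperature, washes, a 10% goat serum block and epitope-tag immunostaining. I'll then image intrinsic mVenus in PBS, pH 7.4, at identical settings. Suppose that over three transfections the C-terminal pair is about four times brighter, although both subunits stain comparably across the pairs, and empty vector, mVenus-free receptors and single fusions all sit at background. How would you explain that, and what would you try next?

Comparable staining and clean controls point to a difference in fluorescence per receptor. Fixation could conceivably dim exposed extracellular mVenus selectively, but it would have to remove an extra 75% of its signal. Four percent formaldehyde is roughly 1.3 M, vastly exceeds cellular reactive groups in total amount, and crosses membranes within seconds to minutes, so both locations are exposed for most of the 20 minutes. Protonation is also an unlikely explanation: it reverses rapidly, and with a pKa near 6, roughly 95% of mVenus is unprotonated at pH 7.4.

Complementation differs more plausibly. The N-terminal halves sit on folded extracellular domains that may hold them several nanometres apart or misoriented. They must also assemble in the oxidising endoplasmic reticulum, where aberrant disulfides can trap fragments. The C-terminal halves meet on flexible tails in the cytosol. Maturation takes roughly minutes to hours, so 24 hours should suffice.

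The likeliest explanation is genuinely more efficient complementation at the C-termini, which need not mean more dimers. Take that pair forward, checking surface delivery, CGRP-stimulated cAMP and specificity against a non-interacting membrane partner. If an extracellular reporter is needed, try longer flexible linkers, swapped halves and oxidation-resistant fragments.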